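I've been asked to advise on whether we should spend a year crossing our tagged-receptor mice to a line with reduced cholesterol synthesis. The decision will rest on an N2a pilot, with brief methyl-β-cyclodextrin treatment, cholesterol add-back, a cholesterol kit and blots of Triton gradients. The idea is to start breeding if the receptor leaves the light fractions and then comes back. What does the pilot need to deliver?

The cross is a bet on cholesterol, and rescue alone won't justify it. In N2a cells, insulin-degrading enzyme and some flotillin can leave the light fractions and return on add-back without bulk cholesterol ever reading low. What drops is the proportion of phosphatidylcholine and singolipids. Those lipids could be responsible, but so could an unseen loss of surface cholesterol. Reports from different labs are mixed, so I need to look in our cells.

I'll ask for vehicle, treatment, add-back and equally long recovery without cholesterol, repeated independently three times. Each gets a cholesterol assay and thin-layer chromatography for the other two lipids, all per milligram of protein. Each also gets a gradient, even if the kit shows nothing, plus membrane totals for receptor and flotillin.

If the receptor moves, only cholesterol falls, and both are restored by add-back but not by waiting, I'll back the cross. If it moves with any other lipid pattern, I'll first knock down cholesterol synthesis in culture, and recommend breeding if that shifts the receptor with the other lipids steady.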